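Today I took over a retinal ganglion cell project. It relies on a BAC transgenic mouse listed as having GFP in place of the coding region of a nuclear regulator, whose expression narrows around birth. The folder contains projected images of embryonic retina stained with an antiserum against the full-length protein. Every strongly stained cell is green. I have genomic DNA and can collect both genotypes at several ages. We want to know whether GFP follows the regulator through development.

Before trusting these images, I need to know what protein the transgene makes. If native codons remain in frame with GFP, this antiserum could bind the product, and green cells would stain whether or not they express the real gene. Bright fusion staining could also distract me from dim native cells that GFP misses, inflating coverage.

First, I will stain both genotypes together and examine single confocal planes. Cytoplasmic signal that traces GFP only in transgenics would suggest reporter detection. I will also image at higher gain to find weak nuclei.

Second, I will amplify the genomic junction with one primer in the 5′ untranslated region and one in GFP, then sequence and translate it. With a full-length immunogen, any retained stretch matters, and a couple of dozen residues can be enough. If the reporter has no native epitopes and staining matches between genotypes, I can count overlap as usual.

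Third, if I find a fusion, I will express it in cells lacking the regulator and apply the antiserum. Staining that follows the fusion shows recognition. Plain GFP will control for bleed-through, and leaving out anti-GFP will test for secondary cross-reactivity.

Fourth, if the fusion is recognized, I will drop the overlap as evidence and choose an independent ganglion cell marker, M, that works at these ages. I will stain M with the regulator in nontransgenics, and M with GFP in age-matched transgenics.

Fifth, taking X as either the regulator or GFP, I will calculate composition as N(X+ and M+)/N(X+) and coverage as N(X+ and M+)/N(M+). I will compare both between groups before and after birth, because faithful GFP should follow the narrowing.

Matching fractions would support agreement between populations. To claim it for individual cells, I would need an antibody against a region missing from the fusion, or in situ probes against RNA missing from the transgene transcript.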